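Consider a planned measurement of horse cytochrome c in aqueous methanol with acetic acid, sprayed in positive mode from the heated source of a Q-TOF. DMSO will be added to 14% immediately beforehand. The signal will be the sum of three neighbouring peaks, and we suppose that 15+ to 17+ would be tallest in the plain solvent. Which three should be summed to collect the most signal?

Electrospray divides a protein of average mass M among charges z. Each charge comes from an added proton, so peaks appear at m/z = M/z + 1.007.

Write each intensity as I(z) = T × p(z), where T is the total signal and p(z) is the fraction at that charge. Three windows collect T times the sum of their three fractions. They can therefore lose signal even when T stays constant.

Keeping 15+ to 17+ assumes that DMSO leaves those fractions unchanged. In this system, however, average charge, Σ(zI)/ΣI, falls above about 3% DMSO and is one to three lower near 15%. Assuming a two-charge drop for illustration, with M near 12,360 Da, the centre moves from m/z 773.5 to 883.9.

Labs differ in their results, so measure the fractions. Scan widely, with extra room at higher m/z, at 0%, 14% and, after flushing, 0% again, holding protein, acid and source settings constant. Keep the original trio only if the shift is no larger than the difference between the DMSO-free runs. Otherwise, sum the strongest three adjacent states at 14%.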